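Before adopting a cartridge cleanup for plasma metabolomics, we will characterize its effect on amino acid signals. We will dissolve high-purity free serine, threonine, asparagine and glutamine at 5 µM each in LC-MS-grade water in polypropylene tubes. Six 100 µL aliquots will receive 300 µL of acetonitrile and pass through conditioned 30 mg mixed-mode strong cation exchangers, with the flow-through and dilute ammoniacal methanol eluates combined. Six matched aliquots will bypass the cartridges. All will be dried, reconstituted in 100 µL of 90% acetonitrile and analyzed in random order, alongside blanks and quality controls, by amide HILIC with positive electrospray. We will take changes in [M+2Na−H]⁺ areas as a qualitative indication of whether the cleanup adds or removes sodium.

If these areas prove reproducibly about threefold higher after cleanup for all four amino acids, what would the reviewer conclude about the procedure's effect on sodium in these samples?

The [M+2Na−H]⁺ ion requires two sodium ions per amino acid, so its abundance should respond to the sodium available in the spray. The response need not be proportional, and in salty samples it can even reverse. In plasma, a heavy sodium band eluting from an amide column can suppress ionization, so removing salt might increase an adduct's area. Removing other suppressing compounds could do the same.

Those explanations have little to work with here. The samples are pure free amino acids in LC-MS-grade water, prepared in polypropylene, with no sodium counterions and no biological matrix. The bypass aliquots should contain only trace sodium, well within the range where adding more increases adduct formation. There is essentially no salt burden for the cartridge to relieve.

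A difference in analyte amount is also an unlikely explanation. Both arms begin with the same quantity and finish in the same volume, and losses on the cartridge would lower the signal. Dissolution in 90% acetonitrile can be imperfect, but at 5 µM a consistent threefold advantage for all four compounds would be surprising. Degradation of glutamine or asparagine would reduce their areas and would not explain serine and threonine. Residual ammonia should largely leave during drying, while randomized injections and quality controls make instrument drift a poor explanation.

There is, by contrast, a straightforward route for sodium to enter. A sulfonated sorbent can carry residual sodium through conditioning, and ammonium in the eluent can displace some of it into the collected fraction. The elution reagents may contribute as well. Drying retains that sodium, and on HILIC it can elute near these polar amino acids. The comparison cannot distinguish sorbent from reagents, but both belong to the procedure being assessed.

I would conclude, with fairly high confidence, that the cleanup adds sodium to these standards. The threefold change in area does not imply threefold more sodium, nor does it predict the net effect in sodium-rich plasma. The authors propose only a qualitative reading for these samples, and they should proceed as planned.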